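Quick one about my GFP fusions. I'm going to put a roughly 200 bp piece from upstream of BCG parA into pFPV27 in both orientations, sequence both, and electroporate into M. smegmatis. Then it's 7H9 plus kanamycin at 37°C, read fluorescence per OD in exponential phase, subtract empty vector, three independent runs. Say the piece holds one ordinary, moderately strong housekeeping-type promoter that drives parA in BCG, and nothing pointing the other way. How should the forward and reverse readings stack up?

The gfp gene in pFPV27 lacks a promoter, so fluorescence above background depends on transcription running from the insert into the reporter. In the forward orientation, the parA promoter points towards gfp. In reverse, it points away, and by assumption nothing else in the fragment fires towards the reporter.

One possible concern is that a BCG promoter might go unrecognised in M. smegmatis. Recognition would have to fail almost completely to erase the difference, and that is unlikely for a housekeeping promoter because the promoter-binding regions of SigA are highly conserved between the two species. Absolute strength may shift, but exponential growth suits this kind of promoter.

Another is that the empty vector may not give precisely the background of the reverse construct. An insert can interrupt weak vector read-through or create a weak promoter at a cloning junction. These effects are usually small beside a moderately strong promoter, so they could move the reverse value slightly either side of zero without changing the ranking.

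The forward construct should therefore give clearly positive fluorescence per OD, as a rough estimate several-fold to tens of times the empty-vector reading before subtraction. The reverse should sit at about the empty-vector level and come out near zero after subtraction, possibly slightly negative. The two corrected values are best reported side by side, since a ratio with a near-zero denominator would be unstable.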